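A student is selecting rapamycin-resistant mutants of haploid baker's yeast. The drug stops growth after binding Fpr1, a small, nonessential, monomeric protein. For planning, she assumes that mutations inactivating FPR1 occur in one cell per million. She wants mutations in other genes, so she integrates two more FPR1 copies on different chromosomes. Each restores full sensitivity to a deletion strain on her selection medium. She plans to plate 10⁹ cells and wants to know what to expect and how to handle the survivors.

Proceed with the selection, and estimate the FPR1 background by multiplying the frequencies for the three copies.

**Question 1. Why is multiplication appropriate here?**

Multiplication requires that every copy fail before the cell becomes resistant. That requirement can break down when a drug activates an oligomer, since assembly-defective subunits from one gene may capture the normal subunits made by the others. The effect is strongest when the mutated gene dominates expression during treatment. Fpr1 is a monomer, so there is no assembly of Fpr1 subunits for a defective molecule to spoil. Protein from an intact copy still binds rapamycin and inhibits TOR, and the student has shown that either added copy suffices. Ordinary loss-of-function mutations will be recessive.

**Question 2. How many colonies should arise through loss of FPR1?**

Expected colonies equal cells plated times frequency. The single-copy parent would give about 10⁹ × 10⁻⁶ = 1,000. Three independent losses have a nominal frequency of (10⁻⁶)³ = 10⁻¹⁸, which gives effectively none. Gene conversion can make the true figure higher, but the background should remain small. This calculation does not cover mutations elsewhere, such as changes in TOR1 or TOR2 that prevent binding of the drug complex. Those are the mutants she wants.

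**Question 3. What should she do at the bench?**

She should start several independent cultures and divide the planned cells among rapamycin plates, keeping each culture separate. She should include the parent as a control and plate dilutions without drug to count viable cells. Dividing resistant colonies by viable cells plated gives each frequency. She should then restreak survivors, confirm resistance over a range of concentrations, and sequence representatives from different cultures alongside the starting strain. Finally, she should confirm that the FPR1 copies are intact and recreate candidate mutations in fresh cells to show that they cause resistance.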